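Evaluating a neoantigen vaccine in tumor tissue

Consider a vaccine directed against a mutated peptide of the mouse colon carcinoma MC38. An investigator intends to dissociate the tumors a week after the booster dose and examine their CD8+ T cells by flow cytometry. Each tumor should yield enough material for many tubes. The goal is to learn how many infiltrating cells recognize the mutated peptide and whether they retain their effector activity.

Tetramer binding and cytokine release identify populations that need not coincide. In B16-F10 melanoma after DCT vaccination, the tetramer population is the smaller, and using it as a denominator conceals the responders' impairment. Although this is not established for MC38, the same precautions apply when material allows. Enumerate the cells once with tetramer and once by peptide-induced IFN-γ, less the unstimulated background, and give both values. Then determine effector activity from the IFN-γ-positive cells themselves, comparing their peptide dose response, cytokine intensity, TNF-α production and degranulation with those of splenic and circulating responders.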